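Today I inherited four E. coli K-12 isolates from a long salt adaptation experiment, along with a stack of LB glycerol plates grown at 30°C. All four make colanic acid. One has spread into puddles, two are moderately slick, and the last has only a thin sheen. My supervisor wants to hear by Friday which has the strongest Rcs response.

I must measure transcripts before naming anyone, using RT-qPCR of wza and rprA against 16S rRNA and then the ancestor. Those puddles may just be shed polymer. The isolate with the sheen could be much more active and simply retain its capsule, though I cannot assume so.

I'll sample matching broth in exponential and stationary phase. Retained capsule can stop cells pelleting, so I'll try a spin first and extract from whole culture if it stays turbid. If Friday arrives with only plates in hand, my answer is that the order is unknown.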